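Reactions often survive the step meant to stop them, so a waiting sample loses reactants and gains products.

Cold and standard inhibitors are supposed to protect proteins in cell extract. Nevertheless, a truncated protein can disappear during a long binding assay, possibly through the proteasome, and be misjudged a poor binder.

Boiling in detergent is supposed to end the permanent joining of two proteins, SpyCatcher and SpyTag. Nevertheless, stored samples can gain joined product, possibly because SpyCatcher refolds, so coupling is overestimated unless the gel is run promptly.

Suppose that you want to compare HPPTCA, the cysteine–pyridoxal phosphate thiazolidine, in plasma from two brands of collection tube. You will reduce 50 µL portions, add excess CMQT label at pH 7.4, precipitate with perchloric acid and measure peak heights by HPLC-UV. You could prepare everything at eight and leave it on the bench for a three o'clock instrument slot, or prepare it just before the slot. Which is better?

Here too, a presumed stop leaves the reactants together.

| Case | Presumed stop | What continues | Effect on signal |
|---|---|---|---|
| Binding assay | Cold, inhibitors | Degradation | Falls misleadingly |
| SpyCatcher | Boiling | Coupling | Rises misleadingly |
| HPPTCA | Acid | Labelling | Rises to its full value |

The last column changes the remedy. Late coupling adds product that was absent at sampling, whereas late labelling reveals analyte that was already there. Last-minute preparation would put your injections on a rising curve, and whichever brand ran first would seem to lose HPPTCA.

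Choose the morning preparation. Leftover CMQT labels HPPTCA slowly in acid, probably as the sulfur-containing ring opens. The peak grows for about five hours and is then steady for at least 48, while cysteine shows almost no change. Add 10 µL of 3 M perchloric acid to each sample and calibrator, and allow five full hours at room temperature before centrifuging. During that time, do not chill, neutralise or remove the CMQT.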